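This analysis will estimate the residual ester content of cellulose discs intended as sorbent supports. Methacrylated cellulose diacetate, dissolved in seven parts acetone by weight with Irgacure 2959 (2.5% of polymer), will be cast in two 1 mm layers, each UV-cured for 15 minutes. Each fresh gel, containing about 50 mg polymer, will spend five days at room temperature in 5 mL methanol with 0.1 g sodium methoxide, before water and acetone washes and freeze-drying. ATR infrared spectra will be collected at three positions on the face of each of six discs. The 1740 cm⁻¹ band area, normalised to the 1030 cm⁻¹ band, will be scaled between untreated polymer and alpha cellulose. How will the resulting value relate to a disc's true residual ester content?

The scaled ratio will be read as the fraction of original ester remaining in the disc. Because ATR samples only the outer micrometre or two, it would understate that fraction if methoxide never reached the core. However, these fresh gels are mostly solvent, with centres at most about 1 mm from a face. Even hindered diffusion should cover that in hours, against five days of treatment. Nor will reagent run short, with about 1.9 mmol of methoxide, acting catalytically, for roughly 0.5 mmol of ester. Conversion should therefore be uniform through the thickness, and the surface value will reasonably estimate the whole disc's residual ester, including surviving methacrylate crosslinks.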